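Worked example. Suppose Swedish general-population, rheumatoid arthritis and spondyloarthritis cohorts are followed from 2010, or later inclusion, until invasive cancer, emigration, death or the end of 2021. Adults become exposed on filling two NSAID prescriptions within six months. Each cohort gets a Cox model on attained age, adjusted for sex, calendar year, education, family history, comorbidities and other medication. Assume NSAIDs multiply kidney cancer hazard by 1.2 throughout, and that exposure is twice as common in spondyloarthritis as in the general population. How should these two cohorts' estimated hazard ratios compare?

A Cox model on attained age compares each person diagnosed with others still at risk at the same age. The hazard ratio describes exposed relative to unexposed people within that cohort, so the proportion exposed affects its precision without changing its expected size.

People of the same age will have been followed for different lengths of time. For that to distort the comparison, time since entry would have to predict kidney cancer appreciably beyond age and calendar year, and also track exposure. Here age is controlled closely, and calendar year already captures time since entry for everyone enrolled in 2010. Any brief diagnostic excess among later entrants covers little of the total follow-up. The drug effect is also constant by assumption, so differing follow-up lengths average the same multiplier.

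Both cohorts should therefore estimate a hazard ratio of about 1.2, differing by sampling error. Commoner exposure in spondyloarthritis means that a larger share of its cancers is attributable to NSAIDs. If that cohort is much smaller, its fewer cases will still give it the wider interval.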